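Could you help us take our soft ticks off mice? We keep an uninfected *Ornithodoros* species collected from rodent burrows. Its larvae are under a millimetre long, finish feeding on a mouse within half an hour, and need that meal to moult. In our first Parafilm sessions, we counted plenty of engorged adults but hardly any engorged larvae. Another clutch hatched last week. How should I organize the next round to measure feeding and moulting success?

Run a small pilot in which the larvae spend the night directly in blood. This works for *Ornithodoros tholozani*, whose larvae seem too small to feed readily through membranes but survive immersion and engorge. If size is also your obstacle, more sessions on the same film are unlikely to help.

Keep the clutch under your usual conditions until 14–32 days after hatching. Set up a few 1.5 mL conical tubes, each containing five larvae in 100 µL of heparinized bovine blood. The blood should be no more than a week old and PCR-negative for *Borrelia*. Stand the tubes in a 35°C water bath overnight, noting the hours. Next morning, draw off the blood, rinse three times with phosphate-buffered saline, and dry the larvae on tissue. Give each engorged larva its own ventilated tube.

Success in your species cannot be assumed, so offer some siblings the membrane for comparison. Divide the numbers engorged and dead by all larvae exposed, and the number moulting by those engorged. Commit more of the colony only after you obtain first-stage nymphs.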